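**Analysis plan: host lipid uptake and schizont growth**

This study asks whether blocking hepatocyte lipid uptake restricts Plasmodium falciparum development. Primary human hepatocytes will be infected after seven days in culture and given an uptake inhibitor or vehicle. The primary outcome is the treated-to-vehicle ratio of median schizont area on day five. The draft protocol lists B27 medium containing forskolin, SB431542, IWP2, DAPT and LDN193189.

Schizont areas arise from growth under both treatment and medium. The listed cocktail maintains differentiation but probably limits that growth, which could obscure inhibition. Its ingredients' separate benefits do not predict their joint effect.

We will therefore first compare areas in serum-free Williams' E/B27 alone, with 0.5 µM IWP2, with 5 µM DAPT, and with the cocktail. Donor and sporozoite batch will be matched within each of three independent experiments. The cocktail stays only if it exceeds both the base and the best single additive. We will then estimate the ratio in the selected medium.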